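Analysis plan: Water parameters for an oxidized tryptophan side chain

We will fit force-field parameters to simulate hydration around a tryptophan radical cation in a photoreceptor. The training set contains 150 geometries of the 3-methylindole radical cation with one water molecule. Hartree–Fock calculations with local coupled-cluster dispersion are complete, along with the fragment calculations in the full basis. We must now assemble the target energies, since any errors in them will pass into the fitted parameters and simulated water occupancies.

In this scheme, HFLD, only dispersion requires a restricted determinant. Each target will therefore be the counterpoise-corrected unrestricted Hartree–Fock (UHF) interaction energy plus dispersion from quasi-restricted orbitals. Restricted reference energies tend to add several tenths of a kcal/mol of error for such complexes, and UHF's failures in MP2 do not carry over. We will consider restricted totals only if ⟨S²⟩ for the complex or radical shows strong contamination, taking an excess of about 0.2 as a warning. Because supporting evidence is limited, we will check a representative geometry against DLPNO-CCSD(T) before fitting.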